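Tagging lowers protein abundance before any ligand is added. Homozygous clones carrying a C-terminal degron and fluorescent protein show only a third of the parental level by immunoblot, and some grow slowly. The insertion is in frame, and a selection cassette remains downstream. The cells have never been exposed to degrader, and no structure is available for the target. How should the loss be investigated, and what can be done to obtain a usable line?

The retained cassette is the likeliest cause, because it can disrupt transcription or displace the native 3′ UTR. Compare clones with parental cells by RT-qPCR, and confirm the loss with an antibody recognising an epitope away from the tag.

1. If mRNA is low, excise the cassette with Cre or Flp if flanked, or retarget without it, preserving the UTR.
2. If mRNA is normal, suspect an unstable fusion. Rescue by four to six hours of 10 µM MG132 supports this. Drop the fluorescent protein or tag the N terminus.
3. If instability persists with the degron alone, change degrons, for example from classic AID to AID2.

Slow growth may reflect insufficient or impaired protein, so compare redesigns in pools first, then keep two or three clones with near-parental abundance and growth.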